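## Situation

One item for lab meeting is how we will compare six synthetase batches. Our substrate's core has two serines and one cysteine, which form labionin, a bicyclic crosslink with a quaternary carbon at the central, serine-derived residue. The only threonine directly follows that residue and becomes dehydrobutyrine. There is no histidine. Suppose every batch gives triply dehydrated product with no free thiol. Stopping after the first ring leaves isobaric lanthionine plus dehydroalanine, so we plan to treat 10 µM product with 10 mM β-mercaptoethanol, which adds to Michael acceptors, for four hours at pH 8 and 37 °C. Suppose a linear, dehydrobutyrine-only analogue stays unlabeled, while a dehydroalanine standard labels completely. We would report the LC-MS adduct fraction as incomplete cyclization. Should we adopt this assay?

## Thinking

Your readout works if the one-ring intermediate takes up thiol and the finished bicycle does not, so let me test both halves. The intermediate retains a dehydroalanine outside its thioether ring, where it should be accessible. With a thousandfold excess of thiol and complete labeling of your standard, missed intermediate seems a minor concern. Mixed disulfides need a free cysteine, which you have excluded, and they would add 76 rather than 78 daltons. Reopening of lanthionine by elimination should be slow at pH 8.

The finished product, however, still contains a Michael acceptor in its dehydrobutyrine. Your linear analogue says that this residue is unreactive, but why is it unreactive? Its methyl group hinders attack, and donation from its own amide nitrogen makes the double bond less electrophilic. That donation, like conjugation with the carbonyl, depends on backbone geometry.

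Now consider where the residue sits. In labionin, as I know its connectivity, the downstream cysteine bonds to the central serine-derived residue, so the threonine position lies inside the thioether ring. Closing the second ring then places a quaternary junction immediately beside it. The methyl group remains, but the backbone is crowded and constrained in a way that the linear analogue cannot reproduce. Twisting the nitrogen out of conjugation could activate the alkene, and converting its alpha carbon from planar to tetrahedral could relieve ring strain. Crowding might instead shield it, so I cannot claim that it will react, but four hours in excess thiol makes this a serious risk.

If it does react, correctly cyclized product gains the same 78 daltons that you would score as failure. An excellent batch could look poor while both controls behaved perfectly. The intermediate might gain two thiols, but you could not count on that to distinguish them.

I would therefore hold off adopting the assay until you have put one sample of this same product, confirmed as bicyclic by NMR, through the exact treatment. If it stays unlabeled, compare the six batches as planned. If it labels, the adduct fraction cannot be reported as incomplete cyclization.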